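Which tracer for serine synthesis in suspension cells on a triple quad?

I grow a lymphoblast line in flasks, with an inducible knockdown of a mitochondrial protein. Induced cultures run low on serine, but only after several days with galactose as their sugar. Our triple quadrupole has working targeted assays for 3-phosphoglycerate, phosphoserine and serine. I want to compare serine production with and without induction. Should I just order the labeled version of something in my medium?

Best answer: Order [U-¹³C₆]glucose, even though your medium uses galactose. Galactose feeds glycolysis slowly, and glutamine barely labels 3-phosphoglycerate (3-PG). Glucose gets there in minutes, which can be too soon to undo a defect that took days to develop.

Once the phenotype appears, pipette a little concentrated tracer into each flask and swirl. Skip spinning down and resuspending, which would disturb the cultures. Use the smallest amount that gives strong 3-PG labeling in a pilot. Quench samples after 10 and 30 minutes, from at least three flasks per condition.

Set transitions covering M+0 through M+3 for all three metabolites. After natural-abundance correction, divide M+3 by their total. If 3-PG is well and equally labeled, less label in phosphoserine and serine after induction indicates a block beyond 3-PG.

The approach has had little testing, and a rapidly reversed defect could escape it, so check unspiked flasks for raised 3-PG and depleted products. Your readout is the routing of added glucose, and it cannot give absolute flux on galactose.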